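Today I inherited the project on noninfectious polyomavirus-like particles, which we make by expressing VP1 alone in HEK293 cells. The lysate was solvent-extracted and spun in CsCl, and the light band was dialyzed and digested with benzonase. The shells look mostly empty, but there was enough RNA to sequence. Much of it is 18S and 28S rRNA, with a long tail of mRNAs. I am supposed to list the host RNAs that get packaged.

I cannot call these reads cargo yet, since cellular RNA can survive extraction, banding and benzonase without any capsid. I will process equal numbers of producing and mock-transfected cells identically, three times, collecting the mock at the light band's exact position even if it looks clear. For each transcript, I will divide particle counts per million by mock counts per million, starting with eightfold enrichment and an edgeR adjusted p below 0.01 to select candidates. Anything unenriched, however plentiful, gets reported as indistinguishable from background, though nonselective capture remains possible.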